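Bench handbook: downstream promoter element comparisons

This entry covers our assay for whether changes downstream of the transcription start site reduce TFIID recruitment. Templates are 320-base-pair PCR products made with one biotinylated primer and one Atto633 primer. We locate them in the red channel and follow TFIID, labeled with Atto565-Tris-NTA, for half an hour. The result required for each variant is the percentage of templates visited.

Atto633 paired with Atto565-Tris-NTA deserves attention, because these labels reportedly stick together, imitating binding at DNA positions.

1. Include a unique NdeI site about six bases into the dye primer, so the dye is removable.
2. Map under weak illumination, so later disappearance indicates cleavage.
3. Digest in the chamber, because bleaching leaves potentially sticky residue.
4. Wash and exclude surviving spots, which retain dye, before adding TFIID and scoring mapped positions.
5. Test labeled protein and free label on cut and uncut control DNA, since the interaction's size is unknown.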